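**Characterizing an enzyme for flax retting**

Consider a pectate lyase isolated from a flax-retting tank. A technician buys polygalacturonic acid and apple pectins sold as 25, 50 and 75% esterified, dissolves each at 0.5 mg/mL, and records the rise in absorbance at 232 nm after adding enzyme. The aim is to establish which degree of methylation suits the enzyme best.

These rates alone cannot settle the matter, because commercial pectins vary in chain length, sometimes a stronger predictor of activity than methylation. Measure both properties, using size-exclusion chromatography for length. Then compare substrates of matching size, or model both variables across roughly fifteen products.

Concentration can also erase or invert a preference, since Km often responds to methylation much more than Vmax does. Fit Michaelis–Menten curves from 0.01 to 2 mg/mL for similarly long pectins near 0, 55 and 80% methylation. Accept a preference when Vmax/Km supports the size-controlled comparison.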